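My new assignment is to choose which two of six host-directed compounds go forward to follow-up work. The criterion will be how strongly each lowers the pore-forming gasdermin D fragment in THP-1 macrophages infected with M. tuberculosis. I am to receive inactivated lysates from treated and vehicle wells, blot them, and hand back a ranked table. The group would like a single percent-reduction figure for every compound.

The ranking depends on which signal I call the fragment. Infected THP-1 cells show two GSDMD bands at 30–32 kDa, and only the higher one travels with the pore-forming fragment. Two different antibodies pick up both, so reprobing won't help. If a compound changed only the lower band, one wide box would credit it with an effect on the canonical fragment.

I'll ask for one more lysate, from differentiated THP-1 cells given 100 ng/mL LPS for 4 hours and then 20 µM nigericin for 30 minutes. It goes on every 12% Bis-Tris gel, along with infected vehicle and uninfected samples.

For the band level with that reference, I'll normalize to loading and calculate percent reduction as 100 × (1 − compound ÷ vehicle). The other band gets its own column, headed "unassigned". Whether it makes pores is an open question, so my table can't claim to rank pore activity.

I'll nominate two compounds from the matching band, and tell the group whether counting both bands would have changed the pair.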